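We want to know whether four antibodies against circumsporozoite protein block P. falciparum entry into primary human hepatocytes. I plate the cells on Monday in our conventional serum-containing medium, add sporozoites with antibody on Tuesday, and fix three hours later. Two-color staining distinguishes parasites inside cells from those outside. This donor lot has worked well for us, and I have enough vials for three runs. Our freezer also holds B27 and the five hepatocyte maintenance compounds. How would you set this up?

Go ahead in your usual medium. Medium choice becomes troublesome when hepatocytes wait about a week before infection and must then support days of schizont growth. Permissiveness falls two to five days after plating in conventional medium, and the full maintenance cocktail is a poor remedy, so additives have to be judged separately on the parasite. Your cells are infected and fixed the day after plating. The assay ends before that decline and involves no schizont growth, so an additive screen would solve nothing.

1. Plate at your established density. On Tuesday, check that the monolayers are even, and exclude damaged wells before assigning treatments.

2. Prepare a dilution series of each antibody in triplicate. Include wells with no antibody, a matched isotype control and a known blocking antibody, plus wells without sporozoites to establish staining background. Spread the conditions across the plate.

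3. Use one sporozoite batch within each run. Keep the dose, antibody preincubation and time since dissection as uniform as possible, because sporozoites lose infectivity while they wait.

4. Incubate for three hours, then wash and fix all wells in the same way.

5. Stain external parasites before permeabilizing, and stain all parasites in the second color afterward. Confirm that your test antibodies neither mask the detection epitope nor bind your secondary reagents.

6. Count internal parasites with the well identities hidden. Count host nuclei too, so that a detached monolayer cannot pass for protection.

7. Calculate percent inhibition as 100 × (1 − internal parasites with test antibody / internal parasites with isotype control), using equal imaged areas.

8. Repeat with independent sporozoite batches for your other two runs. Fit each run separately, and report the half-maximal inhibitory concentrations with their spread.

Provided the known blocker works and the isotype wells resemble the untreated wells, you can rank the four antibodies directly from those curves.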